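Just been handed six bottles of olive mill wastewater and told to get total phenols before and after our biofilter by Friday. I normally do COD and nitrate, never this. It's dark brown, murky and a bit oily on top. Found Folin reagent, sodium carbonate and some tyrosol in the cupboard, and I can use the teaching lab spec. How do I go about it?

Use the Folin assay with tyrosol standards. Shake each bottle, acidify a portion to pH 2 with HCl, centrifuge, and pipette from beneath the oil. Wash with hexane if it's still greasy. Refrigerate the bottles.

Make 0 to 500 mg/L standards, and try samples diluted 10, 50 and 100 times in water. In triplicate, mix 0.1 mL sample or standard, 7.9 mL water and 0.5 mL Folin. After five minutes, add 1.5 mL of 20% w/v sodium carbonate. Leave for two hours in the dark and read at 765 nm. Wear goggles and gloves, and collect the waste.

Correct for the brown colour by subtracting sample blanks with water replacing Folin. Multiply results within the curve by their dilution and report dissolved phenols as g/L tyrosol equivalents. Try one inlet and outlet first to settle the dilutions.

Centrifuging may discard phenols on particles, so also react that pair skimmed but unspun, filtering (0.22 µm nylon) just before reading, blanks and standards included. If they read clearly higher, run all six that way for totals.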